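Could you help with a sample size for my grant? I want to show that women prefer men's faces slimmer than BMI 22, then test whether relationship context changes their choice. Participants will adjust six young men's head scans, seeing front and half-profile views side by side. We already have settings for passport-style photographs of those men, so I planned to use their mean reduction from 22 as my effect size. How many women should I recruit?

Revise the expected effect first, because the slimming you want to detect may be absent with your scans. Two-view 3D faces tend to be set about 1.4 BMI units heavier than frontal photographs, enough to bring the optimum back to roughly 22. Keeping the same men will not prevent this, and more participants cannot rescue an absent effect.

Start from data collected with your intended display, even from different women, since rater group makes comparatively little difference. Failing that, use your photograph mean plus 1.4.

Next, prepare fat and muscle sliders separately, as BMI confounds them. For each, rank your source faces while controlling for age, height and the other component, and average about ten from either end. Add (desired BMI change / prototype BMI gap) × (high prototype − low prototype) to each original shape, making fifteen levels from −4 to +4.

Then run a pilot in which everyone adjusts photographs and scans in randomized blocks. The mean within-person difference is your offset. You need this because 1.4 is provisional, unexplained and based only on young white men's faces. A front-only scan block would help separate viewpoint from rendering.

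Test each format against 22 separately, since pooling could yield a slimming effect owed wholly to photographs. If scan settings average near the midpoint, check that trials cluster there, or shift the range, to exclude indifferent responding.

Finally, make relationship context a within-format contrast and test its interaction with format. Expect around half a unit more muscle for short-term partners, and do not count on a change in fat.

I would power the grant on that contrast. For 80% power at two-sided 0.05, n ≈ (2.8 × s / d)², where s is the pilot standard deviation of paired context differences and d is a cautious 0.3 units. Present slimming as a question to answer for each format.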